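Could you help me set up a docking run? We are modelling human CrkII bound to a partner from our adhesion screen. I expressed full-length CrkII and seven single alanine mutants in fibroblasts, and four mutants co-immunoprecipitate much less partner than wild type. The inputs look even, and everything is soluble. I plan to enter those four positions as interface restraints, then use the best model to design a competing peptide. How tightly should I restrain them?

Retest the mutants with CrkII's inhibitory site made unphosphorylatable before you use any as restraints. When Y221 is phosphorylated, it binds CrkII's own SH2 domain and closes the protein. A substitution that increases this phosphorylation could weaken binding from well outside the interface. Docking would still force that residue against the partner, and your peptide would copy the wrong surface.

1. Confirm the position of Y221 in your construct. Since it is a tyrosine, use phenylalanine to block phosphorylation.
2. Assemble sixteen constructs: wild type, Y221F, your seven singles, and those seven combined with Y221F. Put your effort here before making any multi-residue replacements, which would need the same pairing.
3. Precipitate the whole set together with phosphatase inhibitors present. Probe for CrkII, partner and phospho-Y221, using Y221F to verify the site-specific antibody. If other regulatory sites are plausible, pursue first those whose phosphorylation goes up as binding goes down.
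4. Express the partner and phosphorylation bands relative to precipitated CrkII. Compare singles with wild type and doubles with Y221F, since opening the protein may itself improve binding.
5. Sort the positions. Omit any with increased phosphorylation and full recovery in the double, because they probably act through regulation. Their neighbours in the motif may still make contacts. Mark partial recoveries as uncertain, and retain positions that fail on both backgrounds.
6. Check folding of the retained mutants, and test a second partner, such as C3G, for selectivity. Assay downstream signalling separately if you need it, as it cannot stand in for binding.
7. Dock with the surviving positions as ambiguous restraints. Repeat with the uncertain ones included, and postpone the peptide if the interface moves.

Support for this indirect effect comes mainly from qualitative blots of a different, overexpressed protein, so all four of your positions may hold up. Even then, confirm direct binding with purified proteins, because co-precipitation can run through a bridging protein.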